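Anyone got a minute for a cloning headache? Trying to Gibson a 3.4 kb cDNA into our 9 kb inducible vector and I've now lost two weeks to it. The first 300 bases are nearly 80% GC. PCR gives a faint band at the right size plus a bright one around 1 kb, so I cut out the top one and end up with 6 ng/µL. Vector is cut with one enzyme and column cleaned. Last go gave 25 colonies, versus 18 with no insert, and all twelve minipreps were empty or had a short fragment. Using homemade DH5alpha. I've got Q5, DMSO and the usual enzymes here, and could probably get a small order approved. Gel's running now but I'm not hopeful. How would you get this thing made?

I'd order the GC-rich first 350 to 400 bases as a synthetic fragment, recoded to about 55% GC without changing the protein. Then amplify the remaining 3 kb and do a three-piece Gibson with 30-base overlaps. That GC stretch is probably what's spoiling your PCR, leaving too little good insert to compete with short products. Your 25 versus 18 colonies also says most of the plate is vector background, so fix both.

For the vector, digest 2 to 3 µg for a couple of hours, with two enzymes if possible, and gel purify it, because a column keeps uncut plasmid. Design the overlaps to match those new ends. If only one site works, digest longer, dephosphorylate and gel purify. The no-insert plate should be nearly bare.

While you wait, or if you need the native sequence, try Q5 with its GC enhancer or 3 to 5% DMSO, about 1 ng of plasmid template, an annealing gradient from 62 to 72°C and two-minute extensions. If the 1 kb band persists, redesign the primers or amplify the cDNA as two pieces, with the junction outside the GC stretch. Sequence the template too if you haven't, in case it contains a deleted version. Keep today's top band for reamplification, cutting it under blue light if you can. Pooling four reactions and eluting in 12 µL will raise the concentration.

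Assemble 100 ng of vector with about 70 ng of the long insert and 15 to 20 ng of the synthetic piece for an hour at 50°C. Add commercial high-efficiency cells to the order, since 12.4 kb is a lot for homemade DH5alpha. NEB Stable at 30°C is best if the vector is lentiviral, and otherwise 10-beta is fine.

Screen by colony PCR across the 3′ junction, avoiding the GC stretch, then get whole-plasmid sequencing. If that round fails, capture the insert in a small blunt cloning vector and move it over by restriction and ligation.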